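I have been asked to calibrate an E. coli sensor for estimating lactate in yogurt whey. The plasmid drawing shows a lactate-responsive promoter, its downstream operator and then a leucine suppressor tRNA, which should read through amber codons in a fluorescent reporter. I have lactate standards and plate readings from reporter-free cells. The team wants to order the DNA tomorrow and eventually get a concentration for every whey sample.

Before calibrating, I need a working tRNA. This one will begin with transcribed operator, which can abolish suppression and flatten my curve. I would be wrong to count on RNase P removing it.

I will keep the operator and insert a hammerhead ribozyme that cleaves immediately before the tRNA's first nucleotide, with no scar and its 5′ arm complementary to the tRNA's opening bases. A native leader is tempting but untested. Even the ribozyme has narrow support, so I will compare constructs with and without it, plus and minus lactate, before running standards.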